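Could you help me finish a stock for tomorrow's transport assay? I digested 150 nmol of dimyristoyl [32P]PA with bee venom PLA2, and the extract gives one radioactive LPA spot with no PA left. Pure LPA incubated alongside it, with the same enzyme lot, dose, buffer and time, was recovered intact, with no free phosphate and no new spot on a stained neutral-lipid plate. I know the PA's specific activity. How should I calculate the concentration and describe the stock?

Use the standard calculation. Some bee venom PLA2 lots dephosphorylate LPA, leaving unlabelled monoglyceride behind a clean radioactive spot. Your parallel LPA incubation released neither phosphate nor neutral lipid, so that activity is negligible under your conditions.

Count a known volume of the final stock, divide by the PA's decay-corrected specific activity, and divide again by that volume. This gives the concentration with extraction losses already allowed for. Describe the stock as LPA plus myristic acid, include a matching myristic acid control, and run tomorrow's assay without further purification.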